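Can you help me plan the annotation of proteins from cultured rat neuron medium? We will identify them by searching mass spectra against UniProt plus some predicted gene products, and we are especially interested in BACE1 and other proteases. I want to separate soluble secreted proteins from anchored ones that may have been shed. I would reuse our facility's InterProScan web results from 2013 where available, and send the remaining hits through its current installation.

Run TMHMM and SignalP directly on the full-length sequence of every hit before calling any of them soluble. Expect the 2013 web results to lack terminal helices for BACE proteases that exactly match UniProt, which would make a shed protein look like an ordinary secreted one. For other families and your newer installation the question is open, so include those too.

1. **Collect whole sequences.** Use the complete database protein for each hit, including regions your peptides don't cover. Predicted gene products can be identical to UniProt entries as well.

2. **Reopen the old negatives.** Any exact match with no helix in the archive is undetermined until retested, however well today's installation performs.

3. **Get fresh predictions.** Direct runs are easiest for a long list. To work within InterProScan instead, alter one residue in a copy and resubmit it. Pick a conservative swap clear of the termini and any hydrophobic run, log it, and keep the copy out of your spectral searches and other analyses.

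4. **Test the installation if you want to submit unedited sequences to it.** Send human BACE1 (P56817) both as it is and with one substitution, and look around residues 458–478. A helix in both means you can use the installation normally. A helix only in the edited copy means you need step 3, also for its earlier negatives. If neither has one, confirm that a transmembrane predictor ran, and run one yourself.

5. **Inspect the predicted gene products.** Compare their ends with transcripts and BLASTP homologs, since a model cut short may have lost its anchor.

6. **Classify by position.** An opening helix may be a signal peptide, while a C-terminal helix past the catalytic domain indicates anchoring.

List the anchored hits as candidates for shedding. Reserve the soluble secreted category for complete sequences with a signal peptide and no anchor in the fresh predictions.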